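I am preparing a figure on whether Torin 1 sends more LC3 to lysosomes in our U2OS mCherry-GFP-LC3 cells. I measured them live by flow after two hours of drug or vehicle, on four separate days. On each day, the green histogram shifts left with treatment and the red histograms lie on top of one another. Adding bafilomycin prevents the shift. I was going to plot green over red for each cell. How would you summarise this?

Go ahead with green over red. That ratio misleads when mCherry is being lost alongside GFP, because the shared decline divides out and the two losses then need separate scores. Your overlapping red histograms show that the reference held steady through this treatment.

Gate live singlets, take the median per-cell GFP/mCherry for each sample, and normalise to that day's vehicle. Plot all four days. A decrease blocked by bafilomycin supports increased lysosomal delivery.

Labs report differing mCherry stability, so repeat the red overlay for any later time point you add.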